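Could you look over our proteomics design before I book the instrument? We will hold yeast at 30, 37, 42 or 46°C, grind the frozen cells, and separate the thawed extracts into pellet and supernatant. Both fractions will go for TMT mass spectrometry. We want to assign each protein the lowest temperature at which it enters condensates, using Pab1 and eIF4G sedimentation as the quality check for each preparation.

Add a crosslinked arm at every temperature, including 30°C. Your present design measures the temperature at which an association becomes sturdy enough to survive extraction. A protein that enters foci at 37°C could dissolve in the lysate and be assigned to 46°C. Your markers would not warn you, since both can sediment while other proteins are lost.

Divide each culture the moment heating ends, before freezing. Harvest one portion directly. Bring the other to 1% formaldehyde, leave it in ice water for an hour, add glycine to 0.1 M and wash. Fractionate the two identically. Reverse the crosslinks before digestion, starting with 20 minutes at 95°C in a denaturing buffer that your facility accepts.

Within each arm, divide each protein's pellet-to-supernatant ratio by its 30°C ratio. Take onset temperatures from the fixed arm, provided cytosolic enzymes such as Pyk1 remain soluble, and read stability from the native arm.

Recovery by fixation is not established across the proteome, so image several proteins whose onset shifts, and some that remain negative.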